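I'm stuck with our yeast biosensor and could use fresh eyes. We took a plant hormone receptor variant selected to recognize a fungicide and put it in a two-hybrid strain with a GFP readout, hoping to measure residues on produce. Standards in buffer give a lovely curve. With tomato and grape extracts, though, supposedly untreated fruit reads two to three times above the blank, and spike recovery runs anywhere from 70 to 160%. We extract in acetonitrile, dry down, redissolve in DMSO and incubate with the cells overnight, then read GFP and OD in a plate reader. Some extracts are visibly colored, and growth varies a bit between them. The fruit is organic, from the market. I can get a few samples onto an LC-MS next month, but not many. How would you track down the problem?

I suspect matrix effects on fluorescence and growth, since real residues alone wouldn't explain those recoveries.

1. Read extract without cells, and with a strain lacking the receptor. Signal there indicates background, so wash the cells or use flow cytometry.
2. Test a constitutive GFP strain for quenching and growth effects, keeping DMSO at 1% or below.
3. Spike before and after extraction. Poor recovery only in the former means extraction losses.
4. Dilute extracts threefold and tenfold. If recovery improves, use QuEChERS cleanup with PSA and matrix-matched standards or standard addition.
5. If the background needs the receptor, test ABA, which fruit contains. The mandipropamid receptor PYR^Mandi can still respond weakly to micromolar ABA. Your variant in yeast may differ, so run an ABA curve. Standard addition won't correct this background.

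Use LC-MS on high and low untreated samples plus one spike, measuring both fungicide and ABA. Organic fruit isn't a guaranteed blank.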